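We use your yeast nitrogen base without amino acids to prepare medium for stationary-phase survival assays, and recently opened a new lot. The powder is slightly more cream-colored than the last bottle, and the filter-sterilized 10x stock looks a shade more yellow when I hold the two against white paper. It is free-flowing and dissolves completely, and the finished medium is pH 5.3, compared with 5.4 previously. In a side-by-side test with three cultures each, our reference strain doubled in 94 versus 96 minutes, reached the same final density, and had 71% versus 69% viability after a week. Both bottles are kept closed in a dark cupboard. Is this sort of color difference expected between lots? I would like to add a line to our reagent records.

Yes, a slight difference like this is normal between lots of yeast nitrogen base. The powder ranges from off-white to light beige, and small variations in the raw materials, including colored components such as riboflavin and the iron salt, show most readily in a 10x stock.

Your comparison supports using the new lot. Differences of 0.1 pH unit, two minutes in doubling time and two percentage points in viability are within ordinary experimental variation, and a free-flowing, fully soluble powder gives no reason to suspect moisture damage. No further testing is needed.

For your records, you could write:

"YNB without amino acids, lot [new], opened [date]. Powder slightly more cream-colored and 10x stock slightly more yellow than lot [old], consistent with normal lot variation. Free-flowing and fully soluble; medium pH 5.3 (previously 5.4). Reference strain performance comparable side by side (n = 3 per lot): doubling time 94 versus 96 min, same final density, day 7 viability 71% versus 69%. Accepted for use, [initials]."

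Keep storing it tightly closed in the dark, and note the lot number with each survival experiment so the changeover is easy to trace.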